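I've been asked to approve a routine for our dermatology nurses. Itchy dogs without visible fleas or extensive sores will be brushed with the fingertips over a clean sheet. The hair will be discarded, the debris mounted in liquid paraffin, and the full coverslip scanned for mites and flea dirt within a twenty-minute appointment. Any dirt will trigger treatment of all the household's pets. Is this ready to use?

The collection is fine. I hesitate because a yes-or-no decision turns on the least detectable amount, and the only detector is someone looking through mixed material. It feels as though enlargement should guarantee success, but it enlarges the distractions too. A minute fragment is probably still less noticeable than the stain it could make if allowed to dissolve.

In these appointments, the fragment is blood passed by a flea, and the distractions are scale and grit. The routine would give falsely reassuring results, chiefly for dogs with only a particle or two, and their households would go untreated. That the humble wet-paper test finds more of these dogs is something known from practice, on fairly limited evidence, and I couldn't have deduced it.

I'll approve the routine once paper is written in. The nurse must halve the debris first, as oiled material can't be reused. One half is scattered on white blotting paper, wetted with three drops of water and left for ten minutes to dry, which leaves time to scan the other half at ×40. The paper is then tapped from behind and checked for reddish halos. If it alone is positive, the nurse should look for bleeding scratches. The form will say "present" for even one halo or characteristic particle, and "not detected" only after two negatives.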